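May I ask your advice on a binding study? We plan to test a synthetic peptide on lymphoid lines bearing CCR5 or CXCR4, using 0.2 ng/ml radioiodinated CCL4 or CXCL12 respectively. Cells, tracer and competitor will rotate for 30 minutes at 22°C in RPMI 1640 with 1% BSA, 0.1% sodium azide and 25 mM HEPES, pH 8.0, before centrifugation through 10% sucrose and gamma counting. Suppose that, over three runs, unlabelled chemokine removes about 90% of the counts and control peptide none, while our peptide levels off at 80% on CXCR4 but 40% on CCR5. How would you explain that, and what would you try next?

Taking unlabelled chemokine as the floor, I get about 89% inhibition of specific binding on CXCR4 and 44% on CCR5. Does that floor compare fairly? Chemokine present from the start prevents receptor-mediated uptake as well as binding, so internalised tracer could inflate the specific signal. But a peptide that fully blocked binding would prevent that uptake too. Thirty minutes at 22°C with azide should also limit internalisation, so I doubt it explains half the signal.

The two assays also differ in cells and tracer, and chemokine might displace counts from glycosaminoglycans that the peptide leaves alone. That would need to account for half the displaceable CCL4, which is unlikely at roughly 25 pM, especially as CXCL12 is the stronger heparan sulphate binder.

I would read this as nearly complete inhibition at CXCR4 and real partial inhibition at CCR5. Weak affinity alone would shift the curve without lowering a true plateau, so I favour allosteric or partly overlapping binding, or recognition of a subset of CCR5 conformations. Next I would confirm that the peptide stays soluble at the top doses, then repeat the curves across CCL4 concentrations and measure tracer dissociation with and without peptide. Receptor-negative cells and a signalling assay would establish specificity and functional effect.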